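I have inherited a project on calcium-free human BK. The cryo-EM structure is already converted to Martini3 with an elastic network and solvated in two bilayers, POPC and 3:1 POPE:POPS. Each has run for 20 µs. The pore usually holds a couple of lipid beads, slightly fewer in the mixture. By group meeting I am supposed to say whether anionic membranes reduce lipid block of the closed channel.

A quick yes would describe a pore that may not be closed. Atomistically, this cavity usually narrows and dries, but my elastic network may keep it wet. Two beads are only about eight heavy atoms, whereas block by tails takes roughly twenty or more. Drying could raise occupancy sharply and erase the gap between membranes.

So I need each bilayer both wet and dry. For the dry pair, I will delete cavity water and repel only water beads with V = ½k(R − r)² for r < R, measuring r from the centre of a pore-lining backbone ring. I will start at R = 1.1 nm and tune R and k until only the cavity empties. The sphere stays fixed, so all four systems get backbone restraints of about 1 kJ/mol/nm².

After tens of microseconds each, across independent builds, I will count water, headgroups, tails and distinct lipids, then report the two membrane differences separately. Calling wet "intermediate" and dry "closed" rests on thin evidence, so I will check against atomistic data. Blaming charge also requires pure POPE.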